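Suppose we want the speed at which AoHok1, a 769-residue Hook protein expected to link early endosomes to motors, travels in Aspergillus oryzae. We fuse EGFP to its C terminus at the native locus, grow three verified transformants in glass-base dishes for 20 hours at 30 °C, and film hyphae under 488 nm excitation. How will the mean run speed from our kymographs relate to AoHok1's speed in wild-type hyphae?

My first thought is where the tag sits. Hook proteins engage dynein and dynactin through their N-terminal region and attach to endosomes through C-terminal partners, so EGFP could conceivably weaken cargo binding. To change the speed, though, it would have to alter motor activity or leave a different population moving. Weaker attachment would mainly give me fewer moving spots and more diffuse fluorescence. The fusion retains the whole binding region, and fungal Hook proteins generally tolerate C-terminal fluorescent tags, so I think a large effect is unlikely. Expression from the native locus also avoids swamping the motors with excess adaptor.

I also wonder whether a dim native signal would make me favour bright, large endosomes. That matters only if they move substantially more slowly. Motors largely set the pace, and an endosome carrying several tagged molecules should leave a traceable line at a few frames per second, so I expect little bias.

I would expect the mean run speed to be close to that of untagged AoHok1 under the same conditions, roughly 2 µm/s, like the early endosomes it rides on. That figure describes movement during runs, excluding pauses, and includes both dynein-driven and kinesin-driven travel.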